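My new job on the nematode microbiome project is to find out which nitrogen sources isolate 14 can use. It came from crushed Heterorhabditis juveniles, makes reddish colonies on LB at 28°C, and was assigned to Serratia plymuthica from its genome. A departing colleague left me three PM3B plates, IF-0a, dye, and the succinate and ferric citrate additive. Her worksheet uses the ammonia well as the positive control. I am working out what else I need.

Is there any reason to depart from her worksheet? There would be if this were Photorhabdus, which is what pigmented colonies from these nematodes first suggest. IF-0a reportedly inhibits that genus, and its tested strains do not use inorganic nitrogen. I would then risk a faint plate with a failed positive control, and would use mannose in ammonium-free M9, checked with glutamate.

The genome says Serratia, however. The concern belongs to the organism, and it does not extend to everything living in the same worm. I have no sign that the standard fluid inhibits this isolate, and Serratia ordinarily uses ammonium well. What is on the shelf will do.

I will make up IF-0a with dye and the usual additive, bring fresh cells to a final 85% transmittance, and pipette 100 µL into every well of the three plates. They will run for two days at 28°C. Ammonia stays as my positive control, and I will count a nitrogen source as supporting respiration when all three curves clearly exceed their no-nitrogen wells.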